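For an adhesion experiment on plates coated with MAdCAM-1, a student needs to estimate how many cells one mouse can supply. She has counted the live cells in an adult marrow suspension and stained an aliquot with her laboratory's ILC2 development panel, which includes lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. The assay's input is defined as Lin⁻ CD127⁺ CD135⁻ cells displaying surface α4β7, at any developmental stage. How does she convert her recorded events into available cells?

A well-mixed aliquot samples each population in proportion to its abundance, so event fractions estimate cell fractions whenever the gates retain the target. That condition fails when α4β7 is used to capture late ILC2-committed precursors, which turned it down on gaining IL17RB. Here, displaying α4β7 defines the input, so cells lacking it are correctly excluded.

She should gate Lin⁻ CD127⁺ CD135⁻ α4β7⁺ events as usual, against a fluorescence-minus-one control. With g such events among n live singlets, a suspension of T live cells contains about T × g/n eligible cells before sorting losses.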